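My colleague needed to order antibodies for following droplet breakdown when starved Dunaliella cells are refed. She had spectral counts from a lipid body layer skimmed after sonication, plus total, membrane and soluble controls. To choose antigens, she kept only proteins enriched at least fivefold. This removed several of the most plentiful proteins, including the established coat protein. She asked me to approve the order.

A real, abundant coat protein can be unenriched against every control in a usable crude preparation, so her filter may have removed her best antigens. She should rank reproducibly detected proteins by count divided by length, normalized to each sample's sum and averaged. After excluding obvious contaminants, she should choose mostly from the top, without letting induction or hydrophobic anchors override abundance. The marker's ratio justifies neither a new threshold nor a new isolation. Because support for this ranking is limited, she should confirm colocalization with a neutral lipid stain before ordering.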